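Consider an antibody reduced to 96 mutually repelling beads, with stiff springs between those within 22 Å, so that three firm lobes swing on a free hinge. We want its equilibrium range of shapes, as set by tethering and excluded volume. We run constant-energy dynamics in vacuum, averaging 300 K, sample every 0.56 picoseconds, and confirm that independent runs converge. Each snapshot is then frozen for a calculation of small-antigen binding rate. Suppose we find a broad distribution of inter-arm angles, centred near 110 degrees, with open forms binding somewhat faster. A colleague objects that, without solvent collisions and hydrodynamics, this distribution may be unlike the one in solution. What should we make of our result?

We should separate what determines how quickly the molecule changes shape from what determines how often each shape occurs. At equilibrium, the probability of a configuration depends on its potential energy and the temperature, through the Boltzmann factor. Friction, random collisions and hydrodynamic coupling appear nowhere in that factor. Adding them would turn freely swinging lobes into slowly diffusing ones, but each angle would be occupied for the same fraction of the time.

For the omission to matter, our dynamics would have to sample that equilibrium badly. Constant-energy and constant-temperature averages can differ in very small systems, but 96 beads provide nearly 300 degrees of freedom, so the rest of the molecule acts as a heat bath for the few hinge coordinates. We expect corrections of roughly a percent or less. Energy could also remain trapped in stiff vibrations, leaving each run dependent on how it started, but the convergence of independent runs argues against that. Closely spaced snapshots are correlated, which reduces the number of independent samples without biasing the distribution.

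Water can alter the effective forces between lobes, for instance through hydrophobic contacts or electrostatic screening. Those would be changes to the potential, however, and we deliberately asked what tethering and excluded volume produce. Both are already represented. Nor do the unrealistically fast vacuum motions enter the binding calculation, since it uses only the frozen coordinates. Our colleague's objection would apply if we tried to extract a hinge relaxation time from these trajectories.

We can therefore accept the result. The model antibody has a broad equilibrium distribution of inter-arm angles centred near 110 degrees, and adding solvent collisions and hydrodynamics would give essentially the same distribution. Its open forms bind somewhat faster, as we would expect when the two sites lie farther apart and compete less for diffusing antigen.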